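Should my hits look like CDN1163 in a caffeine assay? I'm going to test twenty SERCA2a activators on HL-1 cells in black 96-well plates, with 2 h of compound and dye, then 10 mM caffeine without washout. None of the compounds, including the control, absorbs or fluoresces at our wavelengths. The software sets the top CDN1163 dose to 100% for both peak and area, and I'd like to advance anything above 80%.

Best answer: Optical interference is the usual fear in a fluorescence screen, but your compounds neither absorb nor emit where you read.

I'd look harder at defining success as resemblance to a control. Controls are chosen because they respond reliably, which doesn't make them selective. If part of the response comes from another process, a resemblance test rewards compounds that disturb that process and penalises those that leave it alone.

In your assay, the other process is calcium removal from the cytosol. CDN1163 does increase the peak, but it also prolongs half-decay dose-dependently, from about 3 s to something like 50 s. Slower Na⁺/Ca²⁺ exchange is a possible, unproven explanation. Other activators increase the peak while still halving in 3–5 s. So expect clean hits to look much narrower than your control and to miss 80% on area. They could lose on height too, although nobody knows how much slow removal adds to the peak.

Change the software's reference to vehicle, and score each well as 100 × ΔF / mean same-plate vehicle ΔF, where ΔF is peak minus baseline. Around 150% can be a useful effect. Have it also report, for every well, the time from the peak to half of ΔF. Allow two to three minutes of recording, and check the size of the slowing on your own reader. Flag anything beyond about twice the vehicle time, as a working cutoff, and rank the remaining doses by maximal amplitude and, where there's a plateau, EC₅₀. Ask of CDN1163 only that its peak rises with dose.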